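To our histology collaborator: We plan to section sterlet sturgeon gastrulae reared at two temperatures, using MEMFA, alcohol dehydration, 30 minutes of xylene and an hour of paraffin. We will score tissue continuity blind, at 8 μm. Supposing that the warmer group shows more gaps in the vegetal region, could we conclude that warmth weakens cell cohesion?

Not yet. You would be reading gaps as biology in dense material that has had little time to exchange solvents. Incomplete exchange can leave such material unsupported, so cutting creates gaps of its own.

Sturgeon vegetal cells are full of yolk, which may retain alcohol and exclude wax. If the groups differ in yolk packing, unequal knife damage could pass for weakened cohesion.

In yolky Xenopus embryos, overnight xylene is reported to improve sections despite the customary brittleness warning, probably by removing that alcohol. For sturgeon this needs testing. After ethanol and isopropanol, split each temperature group between 30 minutes and 12–16 hours of pure xylene, then give all one hour of wax at 65°C. Compare intact sections per embryo. If longer clearing removes the gaps, attribute them to processing and clear overnight for the study.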